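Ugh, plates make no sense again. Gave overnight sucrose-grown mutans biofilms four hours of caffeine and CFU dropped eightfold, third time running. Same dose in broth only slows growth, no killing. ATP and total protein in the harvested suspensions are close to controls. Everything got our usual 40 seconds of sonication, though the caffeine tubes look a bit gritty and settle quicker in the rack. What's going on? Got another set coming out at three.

My bet is clumping. Caffeine stress can toughen a mutans biofilm within hours, apparently by inducing GbpC, a surface lectin that binds cells to matrix glucan, so sonication that disperses controls leaves aggregates. A clump gives one colony however many cells it holds, which fits your gritty, fast-settling suspensions with normal ATP and protein.

Before three, compare leftover suspensions under phase contrast, with live/dead stain if handy. Bigger, mostly live clumps in the caffeine tubes would largely settle it.

At three, split suspensions from both groups and sonicate for 40, 80, 120 and 160 seconds in total, in short bursts on ice. Plate each, vortexing immediately before every transfer, since settling also loses cells during dilution. If caffeine counts climb towards the controls, it's dispersal. Give both groups the shortest time at which counts plateau and the caffeine tubes have as few clumps as controls, and back off if control counts fall.

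If the grit survives, try dextranase, with mutanase if available, for 30 to 60 minutes at 37°C before sonicating both groups, as sucrose biofilms are held together by glucan.

Should the gap persist with equally dispersed samples, caffeine may be leaving cells injured or more sensitive to sonication. Counts that drop faster than controls with longer sonication would point that way, and an extra day's incubation may reveal slow colonies. You can also bypass dispersal by comparing acid production from rinsed, intact biofilms given glucose. I wouldn't call the eightfold drop killing yet.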